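**Setting the missed-cleavage limit for rapid digests**

When formic acid/acetonitrile extracts of Gram-negative bacteria get a brief, hot trypsin digest, many peptides keep three to five uncleaved sites. Searching the LC-MS/MS data with the usual limit of two missed cleavages loses more than half of the peptides you could identify. Allowing five typically gives two to three times as many at the same 1% false discovery rate (FDR). Compromising on three still forfeits about a third.

**Why it happens**

A search never scores sequences that exceed its limit. Its results therefore cannot show the peptides it excludes, so don't judge the digest from those results alone. In these preparations, recovering the long peptides far outweighs the penalty of a larger search space.

Why cleavage is incomplete is not established. The rapid preparation is a possible explanation, but the separate roles of time, heat, denaturant and extraction are unknown.

**What to do**

1. Start with five missed cleavages for similar preparations, and check that mass, length and charge settings admit large peptides. A ceiling of 6,000 Da works.
2. Plot the neutral masses of all fragmented precursors, including unidentified ones. A much larger share above 3,000 Da than in a conventional digest suggests incomplete cleavage, without proving it. An ordinary mean charge near 3+ does not rule out the problem.
3. Search representative runs at limits of two, three, four and five, holding the FDR and all other settings constant, and compare peptide counts. Five is not a known optimum, so try higher if counts are still climbing.
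4. A large gain means cleavage is incomplete, so review the digest. The first thing to try is longer digestion, such as 60 minutes at 50°C. Its benefit isn't established, so compare it side by side with your current digest.

**How far this applies**

The gain holds for E. coli, P. aeruginosa and S. enterica extracts microwave-digested for 15 minutes at 56°C in diluted guanidine, with or without a cleavable surfactant. This is with Orbitrap data searched by MiCId against a large multispecies database. Whether it extends to other digestion protocols (conventional ones included), other organisms or other search setups is open, so check those too. Don't count on matching gains in protein counts or organism identification.

Before fixing the limit for any preparation, compare at least two against five at the same FDR. If counts rise substantially, use the higher limit. If they stay level or fall, keep two.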